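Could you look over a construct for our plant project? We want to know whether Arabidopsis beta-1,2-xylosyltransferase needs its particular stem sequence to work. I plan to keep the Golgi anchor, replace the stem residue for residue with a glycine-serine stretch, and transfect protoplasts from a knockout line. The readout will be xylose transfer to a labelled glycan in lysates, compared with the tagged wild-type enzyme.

Make a second replacement with about half as many residues before you start. With only your present design, you could not tell a need for the sequence from a badly chosen spacer. When human FUT8 is overexpressed, a residue-for-residue glycine-serine stem costs around half its activity per amount of enzyme, while a half-length one costs none. Cutting to a minimal linker nearly inactivates it. Whether your plant enzyme follows suit is unknown, so half length is simply your first guess.

Transfect the knockout protoplasts three separate times with each replacement, wild type and empty vector. Subtract the empty-vector signal, then divide xylose transfer by the amount of tagged enzyme, adding in any clipped bands.

Keep your original design if it comes near wild type. Otherwise, take the shorter one if it is clearly better. Should neither come near, explore more lengths, another kind of spacer or partial deletions. Let the best construct answer your question, and if it reliably reaches wild type, report the sequence as unnecessary for activity in this assay.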